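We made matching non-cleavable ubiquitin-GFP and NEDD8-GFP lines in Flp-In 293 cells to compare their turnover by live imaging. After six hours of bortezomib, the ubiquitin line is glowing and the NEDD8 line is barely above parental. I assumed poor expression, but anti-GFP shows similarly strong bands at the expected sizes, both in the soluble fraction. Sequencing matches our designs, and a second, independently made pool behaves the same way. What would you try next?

I'd check the NEDD8 junction and add a linker if there's little or none. Non-cleavable NEDD8 joined directly to GFP's N terminus can be nearly dark in mammalian cells, even though the same design works with ubiquitin. That fits your similar amounts of full-length protein with such different brightness. The GFP probably isn't folding or maturing properly, and misfolded protein can stay soluble.

First, compare the two designs directly to confirm they encode the same GFP, since sequencing won't flag a mistake inherited from the map. Then run unheated lysates from both treated lines on a cold SDS gel, scan for GFP fluorescence, and blot boiled aliquots alongside. A dark NEDD8 fusion confirms a problem in the protein itself. Equal fluorescence would instead suggest quenching in cells, so check for acidic localization by briefly adding 20 mM ammonium chloride.

Eight residues can be enough to restore fluorescence while keeping degradation rapid. The best linker is uncertain, so also try a flexible one of 15 to 20 residues, keeping the junction non-cleavable, with superfolder GFP as a fallback. Screen transiently in your 293 cells, with and without bortezomib, before making lines, aiming for fluorescence per amount of protein close to the ubiquitin reporter's. Include cleavable NEDD8-GFP, which should be bright if tethering is the problem.

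Give the ubiquitin reporter the same changes and recheck both by cycloheximide chase and blot, especially with superfolder GFP, which can be harder to degrade. If the fusion stays dark, matched HaloTag fusions allow a live pulse-chase without chromophore maturation.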